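What do two misleading negatives in rat cells have in common?

Insulin-producing cells from adult rats can divide in response to glucocorticoid hormones. After about a week in serum-free culture, however, they may remain alive but no longer respond. Nobody knows why, and a late dose makes an active compound look useless.

Cultured visceral fat turns down a fat-processing gene when given angiotensin II. Fasting the donor can abolish this response, probably by depleting a signalling protein. In both, earlier conditions reach into the experiment.

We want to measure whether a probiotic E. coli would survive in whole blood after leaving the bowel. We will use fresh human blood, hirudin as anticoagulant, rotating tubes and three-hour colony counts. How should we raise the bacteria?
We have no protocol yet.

Raising them gives them a history, which uniform tubes may not erase.

| Material | History | Challenge |
|---|---|---|
| Insulin-producing cells | Culture age | Glucocorticoid |
| Fat | Donor feeding | Angiotensin II |
| Bacteria | Growth medium | Blood |

The danger here is missing survival. In serum, a probiotic killed after LB can multiply after minimal medium, which limited mouse evidence suggests is more gut-like. The cause is unknown, and blood adds phagocytes, so the same reversal is only suspected.

To check, split one stock between LB and M9 with 0.4% glucose. Match growth phase, wash twice, and test both promptly in the same blood. Take the higher survival as your answer, confirming where possible with uncultured bacteria from colonized mouse feces.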